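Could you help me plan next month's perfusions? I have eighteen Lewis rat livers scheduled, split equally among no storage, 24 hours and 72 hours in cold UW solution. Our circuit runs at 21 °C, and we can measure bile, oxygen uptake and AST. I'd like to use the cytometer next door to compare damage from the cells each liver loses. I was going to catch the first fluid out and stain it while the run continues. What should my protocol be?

Make your main sample the perfusate that has accumulated over the whole run. Severely injured livers yield their intact hepatocytes late, so the first fluid could show a hepatocyte share roughly eightfold lower after three days of storage than after one. You would rank your stored groups backwards.

1. Send the first 100 ml to a separate vessel. Test it for AST and potassium if you can, since high values with few hepatocytes suggest severe damage.
2. Recirculate about 400 ml for three hours. Keep the duration and pressure limits identical for all livers, because cell release changes during perfusion. Record bile output, oxygen uptake and AST.
3. At three hours, mix the perfusate, note its volume and collect it before introducing fresh medium. This is the sample to book the cytometer for. A closing flush tends to give the right order but separates the groups less clearly.
4. Within an hour, concentrate the cells at 200 g and stain for nuclei, ASGR1, CD45 and the endothelial marker SE1.
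5. Gate on whole nucleated cells. Count those positive for ASGR1 and negative for both other markers as presumed hepatocytes.
6. Calculate 100 × hepatocytes / all nucleated cells for each liver. Give absolute counts as well, because total release can roughly halve with severe injury as leukocytes become scarce.
7. Plot every liver and compare the groups. The share should climb with AST and drop as bile output and oxygen uptake improve.

The evidence behind this approach is slim, and similarly treated livers can differ considerably. Use it to rank your groups, without setting a viability threshold for single organs. If your circuit requires different volumes or timing, first examine the initial, recirculated and final fractions from fresh, moderately injured and severely injured livers, then adopt a fraction that puts all three in order.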